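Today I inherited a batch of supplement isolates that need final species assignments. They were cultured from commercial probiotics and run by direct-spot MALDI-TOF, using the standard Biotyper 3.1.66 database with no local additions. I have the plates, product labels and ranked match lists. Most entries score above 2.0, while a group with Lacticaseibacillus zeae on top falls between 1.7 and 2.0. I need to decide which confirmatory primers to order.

The natural first purchase would be L. casei primers. That species is nearest to L. zeae and has a single library spectrum, whereas L. rhamnosus, with thirteen, seems certain to find itself. But counting entries misleads me here. Something like a quarter of L. rhamnosus colonies may come out as L. zeae under these conditions, making it the leading candidate for my weak matches.

So my first order is an L. rhamnosus assay that amplifies neither L. zeae nor L. casei. I will verify that it detects known L. rhamnosus and stays blank with those two and L. paracasei. While waiting, I can respot using 70% formic acid and read the rankings. A near tie between L. casei and L. zeae well above 2.0 would tentatively point to L. casei instead.

For PCR negatives, I will check that the DNA amplifies, try L. casei and L. paracasei, and sequence housekeeping genes if necessary. Positives need a second, independent assay before I assign them, because this tendency has not been widely verified.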